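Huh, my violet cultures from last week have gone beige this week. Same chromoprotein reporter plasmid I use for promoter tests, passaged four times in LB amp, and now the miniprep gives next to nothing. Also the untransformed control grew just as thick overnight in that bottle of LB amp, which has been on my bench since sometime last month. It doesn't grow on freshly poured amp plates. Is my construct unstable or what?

Your construct is probably fine, but the ampicillin in that bottle has gone off. The control grows in it and not on fresh plates, so you've been passaging without selection. Cells that lost the burdensome plasmid took over, explaining both the colour and the empty miniprep.

1. Discard the bottle and the beige cultures. Add ampicillin to LB at 100 µg/mL on the day of use, from frozen stock.
2. Streak your glycerol stock on a fresh amp plate, or retransform with an earlier miniprep, and pick a strongly violet colony.
3. Grow it overnight beside an untransformed control, which should stay clear. A violet pellet and normal plasmid yield confirm the fix, so freeze a stock from that culture.
4. Start each promoter test from a fresh colony, and repeat any that used the old bottle, since plasmid loss looks like a weak promoter.

Even fresh ampicillin is destroyed within hours by resistant cells. If you must passage, spin down and resuspend in fresh medium first, and consider carbenicillin at 100 µg/mL, which is more stable.

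Should the colour fade again while plasmid yield stays normal, sequence the promoter and reporter. That pattern suggests a mutation, and a lower copy vector would ease the burden.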